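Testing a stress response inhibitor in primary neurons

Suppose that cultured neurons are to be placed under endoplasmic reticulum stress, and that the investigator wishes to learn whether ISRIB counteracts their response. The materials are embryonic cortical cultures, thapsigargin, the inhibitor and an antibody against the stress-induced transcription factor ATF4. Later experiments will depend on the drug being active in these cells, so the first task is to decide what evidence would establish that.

The evidence should include general protein synthesis as well as ATF4. Phosphorylated eIF2α lowers the first and raises the second, and ISRIB would be expected to reverse both changes. Yet in cultured embryonic rat cortical neurons exposed to 100 nM thapsigargin, 500 nM ISRIB restores part of the lost synthesis and leaves ATF4 induction nearly whole. An investigator relying on ATF4 would reject a working drug. The cause of this persistence is unknown, and findings vary among laboratories, so test the culture at hand as follows.

1. Assign wells to vehicle, stressor alone, and stressor with ISRIB. Prepare two sets of sister wells, one for each measurement.
2. Treat the translation set for five hours. Label newly made protein for 30 minutes with 50 µM homopropargylglycine in methionine-free medium.
3. Fix these cells, detect the label by click chemistry, and measure the signal in individual neurons.
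4. Fix the second set at six hours. Co-stain for ATF4 and the neuronal marker MAP2, and quantify ATF4 in neuronal nuclei. A lysate would mix neurons with the other cells present.
5. For each output, compare stressor with vehicle to establish the response, and then determine how far ISRIB reverses it.

The translation set contributes most to the verdict. Restricting the ATF4 measurement to neurons cannot substitute for it, because the persistence occurs in the neurons themselves. If synthesis recovers even in part while ATF4 remains elevated, ATF4 is failing to report the drug's action in that culture.

The choice of compound also matters. In the same rat neurons, the PERK inhibitor GSK2606414 at 2 µM gives a similar partial recovery of synthesis but strongly lowers ATF4. Assess ISRIB by both outputs, and select the PERK inhibitor when the work requires ATF4 suppression in thapsigargin-stressed cortical neurons.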